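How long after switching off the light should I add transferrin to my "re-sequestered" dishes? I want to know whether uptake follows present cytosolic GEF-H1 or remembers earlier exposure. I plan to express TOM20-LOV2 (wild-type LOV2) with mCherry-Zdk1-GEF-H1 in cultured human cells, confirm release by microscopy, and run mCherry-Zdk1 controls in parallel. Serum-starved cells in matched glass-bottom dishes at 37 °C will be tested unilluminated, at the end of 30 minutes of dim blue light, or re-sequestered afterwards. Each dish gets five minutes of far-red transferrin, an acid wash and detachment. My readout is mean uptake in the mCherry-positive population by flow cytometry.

When the light goes off, wild-type LOV2 relaxes with a half-time of roughly tens of seconds at 37 °C, and Zdk1 rebinds as it diffuses past mitochondria. Five minutes covers several half-times, although GEF-H1 bound to microtubules may return more slowly. Waiting much longer would let the memory you want to detect fade.

But does every molecule have somewhere to return to? In a cell making more Zdk1 fusion than TOM20-LOV2, the anchors are full. Surplus GEF-H1 has been free since expression began, potentially activating RhoA throughout starvation, and it stays free however long the dish sits in darkness.

Under the microscope, that cell might be passed over for a neighbor showing crisp release. In the cytometer, it is brightly mCherry-positive and enters the mean. Enough such cells would make all three conditions look alike, so that re-sequestered uptake matching the dark value would say little about memory. The mCherry-Zdk1 control covers effects of light, but has no GEF activity to reveal this. Confirming release is also insufficient, because a cell can release some protein while already having plenty free.

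What else does the cell encounter? It is carried to the bench and spends five minutes in transferrin. If dim blue light releases GEF-H1, white room light may too, including in the unilluminated dishes. Those steps need red light until uptake is stopped. The cytometer's lasers arrive too late to matter, and washing and detachment are shared across conditions.

Use the planned microscopy to find the mCherry range in which cells have a depleted cytosol before illumination and regain that baseline within five minutes afterwards. If such a range exists, gate on the corresponding brightness percentiles in every condition. If none does, raise the ratio of anchor to fusion before measuring uptake. With that gate and red-light handling, add transferrin five minutes after switching off, and read a persisting difference from unilluminated cells as memory on that timescale.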